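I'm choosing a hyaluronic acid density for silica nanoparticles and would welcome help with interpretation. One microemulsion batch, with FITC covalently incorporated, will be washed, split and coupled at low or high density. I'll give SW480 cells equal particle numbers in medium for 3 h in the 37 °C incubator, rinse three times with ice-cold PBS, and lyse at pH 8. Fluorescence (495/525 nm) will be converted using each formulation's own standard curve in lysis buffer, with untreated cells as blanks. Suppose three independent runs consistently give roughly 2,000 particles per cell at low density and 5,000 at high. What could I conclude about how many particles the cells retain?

I'll follow the dye from particle to reading. Both formulations share one labelled batch, washing removes free FITC, and separate standards correct for brightness changes during coupling.

Could fluorescein fade in warm medium? To create this gap from equal retention, the low-density particles would have to lose 60% of their signal relative to the high-density ones. Three hours in a dark incubator should cause little bleaching, and the covalent linkage is reasonably stable. Silica can dissolve and shed dye, but I'd expect modest, similar losses from shared microemulsion cores over this period. Endosomal acid dims fluorescein reversibly, and lysis at pH 8 restores it.

Next, the cold rinses remove free and loosely held particles while slowing export. Firmly surface-bound particles remain and enter the lysate alongside internalised ones. That would matter for a claim about internalisation, but both count as retained.

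I'd therefore conclude that SW480 cells retain roughly 2,000 low-density and 5,000 high-density particles per cell after three hours and rinsing, about 2.5 times as many at high density. These are population averages of surface-bound plus internalised particles, and they support choosing high density for greater retention under these conditions.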